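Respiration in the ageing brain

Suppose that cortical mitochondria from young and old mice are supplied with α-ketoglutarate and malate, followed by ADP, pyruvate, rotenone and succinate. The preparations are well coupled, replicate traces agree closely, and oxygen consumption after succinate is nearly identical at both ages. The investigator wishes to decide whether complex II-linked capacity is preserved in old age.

These traces cannot settle the question, because substrates added before rotenone continue to influence succinate oxidation. Aspartate aminotransferase catalyses a reversible reaction:

glutamate + oxaloacetate ⇌ α-ketoglutarate + aspartate

Glutamate removes oxaloacetate, a potent complex II inhibitor, while α-ketoglutarate favours its formation. This probably explains why α-ketoglutarate can lower brain succinate rates by two-fifths or more and conceal a moderate group difference, even in excellent preparations. The evidence is limited, and the mechanism is inferred.

Repeat the measurement with 10 mM glutamate and 2 mM malate, omitting α-ketoglutarate. Add 2 mM ADP and 10 mM pyruvate, then about 1.5 µM rotenone and 10 mM succinate, checking doses by titration. Record the plateau, and add atractyloside for the non-phosphorylating rate. Compare absolute rates between ages, and confirm with a glutamate run in which succinate precedes rotenone.

For each preparation, separate runs give the suppression as 1 − (succinate rate with α-ketoglutarate / succinate rate with glutamate). It may vary with age, so no fixed factor can correct the original traces.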